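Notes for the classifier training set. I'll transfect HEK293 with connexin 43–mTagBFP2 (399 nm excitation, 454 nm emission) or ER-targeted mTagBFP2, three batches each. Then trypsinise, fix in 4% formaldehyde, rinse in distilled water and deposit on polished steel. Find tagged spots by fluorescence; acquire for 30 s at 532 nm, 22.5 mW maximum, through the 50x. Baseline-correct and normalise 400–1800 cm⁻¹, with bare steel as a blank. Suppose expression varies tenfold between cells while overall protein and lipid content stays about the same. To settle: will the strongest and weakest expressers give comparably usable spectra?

The main way expression could spoil a spectrum is through tag fluorescence, because baseline correction cannot remove its shot noise. That requires absorption at 532 nm, however, and mTagBFP2 absorbs around 399 nm with a negligible tail that far out. Two-photon excitation by a continuous laser at this power is also negligible. Your Raman window lies at about 544–588 nm, and although the blue emission has a tail there, it disappears once the locating light is off. Ten times a negligible contribution should still sit below ordinary cellular background.

Trypsinisation, fixation and the water rinse can remove surface protein and soluble metabolites or redistribute material. However, both tags are intracellular and should largely be retained by crosslinking, and the bulk protein and lipid supplying your Raman signal should survive similarly at either expression level. A dense connexin deposit may change local band ratios, but would still give a readable spectrum.

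So yes, the strongest and weakest expressers should give comparably usable spectra, with quality governed mainly by focus, cell thickness and native background. Switch off the violet excitation during acquisition, and plot raw baseline and signal-to-noise against tag brightness in the first batch to confirm. There is no reason to exclude bright cells in advance.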